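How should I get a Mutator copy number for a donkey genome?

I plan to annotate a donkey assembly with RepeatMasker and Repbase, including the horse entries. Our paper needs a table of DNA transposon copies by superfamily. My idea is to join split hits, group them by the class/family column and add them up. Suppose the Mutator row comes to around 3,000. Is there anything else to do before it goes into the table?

Best answer: Yes. Check each contributing family against the transposase catalytic domain of Mutator-like elements (MULEs) before counting its hits as Mutator.

RepeatMasker copies the library's label onto every hit, so your 3,000 could rest on a handful of names. Horse sequences labelled as MULEs have no detectable MULE transposase, and Repbase's supposedly autonomous zebrafish Mutator entries don't match one either. Using horse entries on a donkey brings their labels along. Joining fragments or raising the score cutoff cannot correct those.

1. List the families behind the row and extract their consensus sequences, starting with the biggest contributors.
2. Collect trusted transposases from diverse MULEs and other superfamilies, including hAT and P. Leave out the entries you are testing, or they could pass by matching themselves.
3. Translate each consensus in all six frames and search those references, looking for the best match to the catalytic DDE domain.
4. Run known MULEs, both intact and decayed, through the same search, keeping them out of the references too. If these controls fail, a candidate's failure cannot show that its label is wrong.
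5. For a closer look, you can add candidates to a curated DDE alignment with MUSCLE's profile option and put those that align in a maximum-likelihood tree. Don't demand terminal inverted repeats, which are undetectable in some true MULEs.
6. Genuine nonautonomous families can lack a transposase altogether. First try linking such candidates to a validated family by shared termini, backed by matching target site duplication length, typically 8–11 bp in MULEs.

Then rebuild the table. Count a family as Mutator if its domain best matches MULEs or it clearly links to a validated MULE family. Move clear matches to other superfamilies into their proper rows, and list the remaining hits separately as unconfirmed. If nothing passes, a zero would claim that donkeys have no MULEs, so enter "none confirmed".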